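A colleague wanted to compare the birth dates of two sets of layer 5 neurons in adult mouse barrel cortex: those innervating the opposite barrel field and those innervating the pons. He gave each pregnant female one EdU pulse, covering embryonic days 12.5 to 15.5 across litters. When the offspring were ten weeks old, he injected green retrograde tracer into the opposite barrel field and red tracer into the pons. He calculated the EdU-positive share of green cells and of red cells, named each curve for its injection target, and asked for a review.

The analysis suits the question and can go ahead.

Experiments like this go wrong when cells lacking a subcortical tracer are counted as intra-telencephalic (IT). In pups, a small capsule or peduncle deposit labels chiefly the neurons born on embryonic day 13.5. The non-callosal neurons born a day earlier stay blank, and can create a false early IT peak. Anyone seeking the developmental IT class should instead flood the callosal tract with tracer on postnatal day 5, while it still holds axons that will later be lost.

Here, each group is defined by its own tracer, and blank cells enter neither denominator. An early neuron missed by the red injection cannot end up on the green curve. Pruning is also no source of error, because he is asking about adult connections. A neuron that withdrew its callosal axon in infancy is properly left out of the green group. Neonatal tract filling would include it and so answer a different question.

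He should finish in the standard way.

1. Verify both deposits histologically, dropping animals in which either missed its target.
2. Count within matched layer 5 regions, on the same side as the pontine injection and opposite the cortical injection.
3. Score strong nuclear EdU with a fixed criterion, blind to pulse day, and list any cells carrying both tracers separately.
4. In each animal, divide green EdU-positive cells by all green cells. Repeat the calculation for red cells.
5. Plot both fractions against pulse day. Treat the colors as paired measurements within animals, and the litter as the replicate for each pulse.
6. Compare the shapes of the curves, showing uncertainty and claiming no finer timing than daily pulses allow.

His curve labels are already accurate, since they name the adult targets from which the neurons were traced. No additional injections are needed.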